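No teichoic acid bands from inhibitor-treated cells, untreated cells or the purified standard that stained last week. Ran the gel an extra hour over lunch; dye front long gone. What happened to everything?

They almost certainly ran off the bottom of the gel. Teichoic acids are small and strongly negatively charged, so an extra hour can carry them into the buffer. Losing the standard too means this gel says nothing about the inhibitor.

1. Rerun the remaining extracts on a fresh gel with last week's percentage, buffer and settings. Stop with the dye front 1 to 2 cm from the bottom, and set the power supply's timer if it has one.
2. If the extracts are precious, run the standard and untreated sample first. Bands returning on a normal run confirms the overrun.
3. If the standard is still missing, suspect the stain. Make fresh Alcian blue and silver reagents, particularly the developer, and put the gel straight into Alcian blue, since these polymers can diffuse out during long washes. Silver alone detects them poorly.
4. If fresh stain doesn't help, try a new aliquot of standard and check the running buffer and lead polarity.

The old gel isn't worth restaining. If you were hoping for better separation, use a longer gel or a higher acrylamide percentage, around 20% or more for short chains. Load treated and untreated extracts from equal cell mass, so that a faint treated lane means something next time.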